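Anyone tagging neighbouring proteins with the enzyme UltraID would assume that the biotin pulse used in cell lines will serve in primary T cells. Yet it can leave them unlabelled, possibly because their own enzymes compete for biotin. Higher, longer dosing works.

Parasitologists likewise trust a drug dose that lets detergent wash a standard marker out of malaria parasites. For unknown reasons, other cytosolic proteins can need more, and get assigned to organelles. Both doses fit only the easier target.

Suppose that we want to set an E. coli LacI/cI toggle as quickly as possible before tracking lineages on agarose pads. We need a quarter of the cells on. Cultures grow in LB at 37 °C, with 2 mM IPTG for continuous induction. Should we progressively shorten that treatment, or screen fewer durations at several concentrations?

Shortening alone keeps a strength chosen for an easier job, so an attainable response may never clear background. Brief pulses stand where the T cells and retained proteins do, without implying a shared mechanism, and we could end up waiting needless hours.

Choose the screen. The minimum pulse depends on dose, and five times more inducer can reduce it to about 30 minutes.

1. Test 2, 5, 10 and 20 mM for 15, 30 and 60 minutes, plus a proven duration. Check growth.
2. Wash twice and allow several doublings. A pulsed control without the feedback repressor should go dark.
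3. Adopt the shortest pulse that switches a quarter of cells, recording its concentration.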